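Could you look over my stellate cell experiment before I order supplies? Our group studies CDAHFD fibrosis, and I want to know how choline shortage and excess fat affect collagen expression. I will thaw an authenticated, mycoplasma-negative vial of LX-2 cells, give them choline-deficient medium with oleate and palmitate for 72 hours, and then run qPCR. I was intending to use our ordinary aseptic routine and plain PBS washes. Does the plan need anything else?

Your ordinary routine is appropriate. Antibiotics are needed throughout the buffers when cells are isolated from CDAHFD-fed mice, whose livers probably carry bacteria from the gut. Your cells come from a banked line, and changing their nutrients creates no such route.

Thaw and expand them normally, filter-sterilize the albumin-bound fatty acids and wash with plain PBS. Include choline-replete and albumin-only controls, look at the wells each day, and confirm viability before collecting RNA at 72 hours, because palmitate can be toxic.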